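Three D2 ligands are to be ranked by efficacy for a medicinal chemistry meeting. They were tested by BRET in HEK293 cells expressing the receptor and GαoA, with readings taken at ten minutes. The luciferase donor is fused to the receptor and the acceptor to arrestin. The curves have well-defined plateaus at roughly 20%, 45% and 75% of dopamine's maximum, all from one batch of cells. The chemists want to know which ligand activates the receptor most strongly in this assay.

Start from occupancy, which at concentration A is ρ = A/(A + KA), where KA is the functional dissociation constant. If occupied receptors drive a saturable response with efficacy τ, the fractional signal is τρ/(1 + τρ). At high concentration, ρ approaches one and the plateau becomes τ/(1 + τ).

Plateaus stop being informative when every ligand's τ is large. That can happen when BRET reports Gβγ release from GαoA, because each receptor activates many G proteins and even weak agonists can saturate the sensor.

In this experiment, though, the tags are on the receptor and arrestin. GαoA is present, but its activation is not what produces the signal. Each receptor contributes only while it holds an arrestin, so there is no comparable catalytic gain, and the plateau follows the amount of complex formed.

The ordinary reading therefore applies. The 75% ligand has the greatest efficacy for arrestin recruitment, followed by the 45% and 20% ligands, and all three are partial agonists. Assay behaviour varies among laboratories, so confirm the order in replicate runs with aripiprazole as a routine partial control.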